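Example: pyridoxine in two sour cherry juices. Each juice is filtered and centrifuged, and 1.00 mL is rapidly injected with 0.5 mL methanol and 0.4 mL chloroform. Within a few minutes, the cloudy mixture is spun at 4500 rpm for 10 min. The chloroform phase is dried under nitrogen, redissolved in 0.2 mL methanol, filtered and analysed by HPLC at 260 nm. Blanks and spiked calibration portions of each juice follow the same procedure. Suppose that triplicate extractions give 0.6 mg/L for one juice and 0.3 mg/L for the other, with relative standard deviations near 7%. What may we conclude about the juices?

The first juice contains about twice as much free pyridoxine as the second. The standard deviations are roughly 0.04 and 0.02 mg/L, so the 0.3 mg/L gap is far larger than the scatter between extractions.

Could the loosely timed wait before centrifugation matter? It would if pyridoxine were still moving into the chloroform when the phases separated. However, the cloudiness comes from fine droplets with a very large total surface and short diffusion distances, so partitioning approaches equilibrium in roughly seconds. An extra minute or two adds practically nothing, and could not produce a twofold difference.

Reaching equilibrium does not mean complete extraction, since pyridoxine is polar and most of it stays in the aqueous phase. The added pyridoxine in the calibration portions partitions just as the native compound does, in the same juice and through the same steps, so each result already accounts for that juice's recovery. We can report approximately 0.6 and 0.3 mg/L for the two juices tested.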